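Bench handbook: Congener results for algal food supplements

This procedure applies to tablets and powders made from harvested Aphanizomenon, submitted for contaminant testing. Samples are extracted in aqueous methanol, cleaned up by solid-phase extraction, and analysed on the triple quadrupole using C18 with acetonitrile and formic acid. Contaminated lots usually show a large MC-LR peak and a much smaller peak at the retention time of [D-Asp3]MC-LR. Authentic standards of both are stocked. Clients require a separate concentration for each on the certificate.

Do not certify [D-Asp3]MC-LR from fragments 135.1 and 213.1. MC-LR may be accompanied by dmAdda variants, isomers of the analyte that lack an Adda backbone methyl. Some coelute with it and produce both ions, raising the result even when retention and ion ratio are acceptable.

1. **Quantify on 981.5 → 539.3 and qualify on 981.5 → 375.2.** This is the essential step, because these fragments reveal where the methyl is missing. Among the recognised isomers, only the analyte gives both. Record 599.4 as extra confirmation.

2. **Acquire 553.3, 361.2 and 585.3 from the same precursor.** These are the corresponding dmAdda fragments, each shifted by 14 Da. Their joint appearance beneath the analyte indicates the variants.

3. **Verify separation from [Dha7]MC-LR.** It also yields 539.3 and would bias the quantifier. If no standard is available, take MC-LR as its approximate retention marker. The O-demethylated isomer yields 375.2 but should elute much earlier.

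4. **Determine quantitation limits on the selective ions.** They are weaker, so limits established on 135.1 do not apply. Increase dwell times or concentrate the extract when necessary.

5. **Calculate three concentrations against the authentic standard, from 539.3, 375.2 and 135.1.** The first two should agree, and a surplus on 135.1 points to hidden isomers. Use actual contaminated product, because standards and spiked blanks will not expose the interference.

6. **Certify the 539.3 result once it is qualified.** If only 135.1 is measurable, write "summed isomers", since that ion cannot identify the congener.

At equal response, the fractional bias on 135.1 is interferent divided by analyte. It therefore matters little when [D-Asp3]MC-LR is abundant or the client needs only total microcystins. Typical dmAdda levels are uncertain, and their assignments rest on high-resolution fragmentation without authentic standards. Validate the transitions and elution order on our system before issuing certificates.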